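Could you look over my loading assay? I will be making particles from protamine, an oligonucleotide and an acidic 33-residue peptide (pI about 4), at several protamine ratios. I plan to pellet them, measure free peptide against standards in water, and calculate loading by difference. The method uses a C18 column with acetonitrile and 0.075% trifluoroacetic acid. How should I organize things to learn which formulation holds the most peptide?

Build the run around blanks after concentrated injections. With this chromatography, at least one peptide matching yours reportedly turns up in the following injection, more noticeably when there is little or no protamine. Your water standards and low-protamine supernatants are therefore the ones to watch. Peptide inherited from another vial would make a formulation's loading look too low. Don't count on extending the gradient, as the carry-over is said to survive even 98% acetonitrile.

I would work in this order.

First, test the instrument before running any formulations, because their protamine might coat it. Get a clean blank, then inject your top standard, water, and a blank containing only 75 µg/mL protamine. That last injection may dislodge peptide that water misses.

Second, when both blanks have come clean, repeat with the top standard spiked at 75 µg/mL protamine. You are looking for obvious carry-over to become negligible, or for the standard's peak to grow. You also need clear solutions and separated peaks.

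Third, prepare the supernatants. One procedure that works is to spin for 2 hours at 20,817 g and 4 °C, transfer the supernatant, and spin it again the same way.

Fourth, if the spike passed, add 75 µg/mL protamine to all standards and all separated supernatants. Those that already contain protamine will still have more in total than the standards. Inspect each vial for haze, because protamine forms particles with free oligonucleotide even at about a fifth of the oligonucleotide's mass.

Finally, confirm recovery of a known peptide addition in one real supernatant.

Nobody has established that spiking outperforms other remedies, so let your test settle it. If it helps and the vials stay clear, spike the entire set. Otherwise, run everything unspiked, try needle washes for any residue, and continue only when the blanks are clean.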